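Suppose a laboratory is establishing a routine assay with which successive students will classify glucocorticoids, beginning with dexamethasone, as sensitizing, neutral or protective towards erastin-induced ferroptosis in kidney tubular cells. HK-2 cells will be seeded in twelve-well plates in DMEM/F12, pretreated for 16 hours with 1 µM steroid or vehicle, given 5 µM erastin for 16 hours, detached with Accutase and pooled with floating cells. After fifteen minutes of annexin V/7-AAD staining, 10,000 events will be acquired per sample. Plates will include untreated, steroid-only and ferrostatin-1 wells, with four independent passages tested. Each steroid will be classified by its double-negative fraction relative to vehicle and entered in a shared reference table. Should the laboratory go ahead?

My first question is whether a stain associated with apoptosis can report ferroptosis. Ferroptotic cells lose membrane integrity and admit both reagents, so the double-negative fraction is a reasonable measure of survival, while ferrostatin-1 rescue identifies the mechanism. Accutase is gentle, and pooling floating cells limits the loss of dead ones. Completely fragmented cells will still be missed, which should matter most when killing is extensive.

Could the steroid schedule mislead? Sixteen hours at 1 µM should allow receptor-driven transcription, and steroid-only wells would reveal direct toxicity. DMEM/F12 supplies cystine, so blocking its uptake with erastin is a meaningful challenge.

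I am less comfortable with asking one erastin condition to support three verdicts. The vehicle wells will show whether killing is too slight or too complete to compare, but they cannot show whether the verdict depends on when we look. Would a steroid get the same label some hours later? If it merely advances or delays death, it should, but four passages at one endpoint never test that assumption.

Reasoning cannot supply the answer, which comes from limited experimental evidence in this system. In kidney tubular cells, dexamethasone can increase erastin killing at 16 hours yet leave more survivors at 24, as the controls overtake. Lower glutathione opposed by greater iron storage may explain it, although that is unproven and other steroids may differ. A single label could therefore mislead every student who uses the table.

I would add a time course from the onset of death through extensive control death, including 16 and 24 hours, with pretreatment fixed. The table should give the steroid-to-vehicle survival ratio and classification at each time, without averaging them.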